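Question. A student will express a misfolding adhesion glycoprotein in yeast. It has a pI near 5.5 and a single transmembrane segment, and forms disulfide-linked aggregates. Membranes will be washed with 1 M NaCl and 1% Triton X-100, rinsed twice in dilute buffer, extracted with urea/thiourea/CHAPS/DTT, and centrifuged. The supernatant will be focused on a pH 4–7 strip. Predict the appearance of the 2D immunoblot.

Model answer. Salt would ordinarily raise fears of streaking, but the two rinses remove it. They cannot, however, undo the earlier separation of an aggregated protein from the lipid that housed it. That separation can drive further aggregation, probably by letting exposed hydrophobic anchors meet, and the product may defeat a solvent that would have worked at the outset.

The first wash does this to the adhesion protein, and the centrifuge then removes whatever fails to dissolve. Spots are therefore likely to be faint or absent, however much protein the cells contain.

The loss arises because Triton-enlarged aggregates resist even reducing urea/thiourea/CHAPS. The student should omit Triton, retaining the salt wash and rinses only if peripheral proteins must be stripped. Membranes from 1 g of cells should then go directly into 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT for an hour at room temperature. Any batch that has already met Triton and won't dissolve should be replaced with fresh membranes.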